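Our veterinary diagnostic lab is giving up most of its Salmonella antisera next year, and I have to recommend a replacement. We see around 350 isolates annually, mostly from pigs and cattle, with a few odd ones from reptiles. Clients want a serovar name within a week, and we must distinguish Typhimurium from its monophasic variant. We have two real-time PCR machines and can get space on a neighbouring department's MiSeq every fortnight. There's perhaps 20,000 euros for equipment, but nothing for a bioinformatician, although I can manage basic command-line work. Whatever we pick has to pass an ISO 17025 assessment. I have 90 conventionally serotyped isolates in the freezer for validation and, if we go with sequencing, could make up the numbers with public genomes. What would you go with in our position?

I'd use real-time PCR routinely and sequence whatever it can't name, because fortnightly MiSeq runs won't meet your deadline.

Trial Check&Trace Salmonella 2.0, checking instrument compatibility, running costs and coverage of your serovars before buying equipment. An in-house panel, with ISO 6579-4 for monophasic Typhimurium, is cheaper if a few serovars dominate, but takes more validation. Keep polyvalent, O:4, H:i and H:1,2 antisera for discrepancies.

Reptile and unresolved isolates can get an interim report, then sequencing with SeqSero2 and SISTR, both manageable on a laptop. Outsourcing everything is better if an accredited provider guarantees a week.

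Agree the validation plan with your accreditation body first. Run your 90 blind, top up both Typhimurium forms with reference strains, and join a proficiency scheme. Public genomes validate only the analysis step. Choose ones serotyped with antisera, because a database's computed serovar may not reproduce even with the same program, making a sound pipeline look wrong.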